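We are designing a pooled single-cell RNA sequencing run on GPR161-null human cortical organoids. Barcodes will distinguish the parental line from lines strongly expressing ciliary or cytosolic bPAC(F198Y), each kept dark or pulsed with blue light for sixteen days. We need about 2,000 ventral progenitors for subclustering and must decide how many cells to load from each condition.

Most people would count the lit cytosolic sample as ventral, since its cyclase lies outside cilia. But expected yield is the sum of N × f across samples, where N is cells recovered and f is the ventral fraction. Sustained cAMP lowers f in this mutant whether it comes from ciliary bPAC, cytosolic bPAC or forskolin. Both lit bPAC samples will therefore contribute few ventral cells. Draw your quota from the parent, loading enough to recover 2,000/f cells. Evidence on the size of the drop is thin, so estimate each f by staining siblings.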